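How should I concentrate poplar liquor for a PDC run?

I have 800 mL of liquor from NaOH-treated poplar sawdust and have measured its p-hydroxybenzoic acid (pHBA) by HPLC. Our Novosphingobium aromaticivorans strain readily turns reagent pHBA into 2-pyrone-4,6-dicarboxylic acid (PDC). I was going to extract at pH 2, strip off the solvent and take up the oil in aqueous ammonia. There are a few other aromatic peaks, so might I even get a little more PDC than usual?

Best answer: You will probably get much less. That oil apparently contains other acids, all of which consume base. You can end up with about four ammonium ions per pHBA and lose over half your yield, which the extra aromatics won't repay. The extraction and the ratio check below deserve most of your attention.

1. Bring the liquor to pH 5.5 and extract twice with 800 mL of ethyl acetate. Although this is above its pKa, pHBA still extracts, while stronger acids presumably stay behind. Confirm recovery, particularly if your slurry wasn't first heated at pH 2 for an hour at 121 °C.
2. Back-extract the combined 1.6 L with about twenty 200 mL portions of plain water, topping up the ethyl acetate to keep at least 500 mL. The color stays in the solvent. Assay the portions to see when to stop.
3. Rotary evaporate the pooled water to about 75 mM pHBA. That is roughly eighteenfold, depending on your liquor.
4. Neutralize with ammonium hydroxide, because sodium inhibits more.
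5. Measure R, the moles of ammonium per mole of pHBA. Pure pHBA gives 1. If yours is much higher, repurify or dilute.
6. Plan for about 45 mM pHBA and 50 mM glucose in the medium. Estimate final ammonium as (R + a) × pHBA, where a is the net ammonium added by pH control per pHBA. Use 0.6 until you have measured it. Staying under roughly 100 mM allows about 60 mM pHBA with a clean feed, but only about 20 mM with the oil.
7. Feed in steps that keep reactor pHBA below 20 mM, since large doses may convert incompletely.

Look for nearly one PDC per pHBA. Accumulating protocatechuate or pHBA means the cells are stressed.

The evidence is thin, and organic inhibitors may share the blame with ammonium, so run a pure pHBA control at matching ammonium. Biomass feeds above about 50 mM remain unproven.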